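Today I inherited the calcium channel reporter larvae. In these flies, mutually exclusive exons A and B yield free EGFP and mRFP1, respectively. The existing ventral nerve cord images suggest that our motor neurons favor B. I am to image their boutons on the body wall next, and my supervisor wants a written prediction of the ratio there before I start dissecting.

Diffusion suggests an unchanged ratio, but I predict that B, if dominant, will lead by more in boutons. This pattern rests on one gene, so I must measure its size and test both directions.

I need color-swapped larvae, with both compartments imaged. For each line, I will compute log2[(bouton B/A)/(soma B/A)] per animal. A sign that survives the swap implicates the exon, whereas reversal implicates the fluorophore. The geometric mean of the two lines' B/A intensity ratios calibrates each compartment separately. Between neuron types, I will compare boutons only with boutons.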